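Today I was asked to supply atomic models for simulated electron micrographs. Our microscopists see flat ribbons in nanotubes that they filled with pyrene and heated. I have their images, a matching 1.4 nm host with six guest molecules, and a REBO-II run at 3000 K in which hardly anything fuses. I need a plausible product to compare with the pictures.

I need some hydrogen to leave, yet enough must stay to finish the edges. Drastically loosening C–H would likely hand the microscopists cages or tubelets. My starting point is thus a 3.8 eV bond, obtained with an attractive exponent of 1.54 Å⁻¹ instead of 1.4344.

Without deleting any hydrogen, I'll sweep 1.50–1.57 by hundredths. For each product I'll tally hexagons, fit a plane and count C–H bonds, keeping well-fused, flat candidates with H/C near 0.3. Since I'm tuning toward ribbons, a match won't prove that they are the favored product.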